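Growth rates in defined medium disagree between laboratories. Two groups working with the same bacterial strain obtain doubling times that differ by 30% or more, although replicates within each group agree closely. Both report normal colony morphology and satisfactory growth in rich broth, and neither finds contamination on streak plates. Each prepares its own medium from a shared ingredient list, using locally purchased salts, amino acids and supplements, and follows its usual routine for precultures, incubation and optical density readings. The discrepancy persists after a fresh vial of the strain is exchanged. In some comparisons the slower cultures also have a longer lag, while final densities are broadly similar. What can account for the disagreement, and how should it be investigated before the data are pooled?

The likeliest cause is that the two media differ despite the shared list. Salt hydrates, trace metals, water quality, pH, aged supplements and autoclaving can all change growth rate without changing yield, and rich broth hides such differences. Next comes preculture history, which would fit the longer lag, followed by temperature, aeration and OD measurement. The fresh vial makes strain divergence unlikely.

1. Exchange raw curves and fit them identically, using blank-corrected readings within each instrument's linear range. A dilution series establishes that range.
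2. Swap prepared media and grow the strain in both, in both laboratories, with three independent cultures each. Adapt precultures to the test medium for about ten generations and inoculate from exponential phase at the same density.
3. If the rate follows the medium, compare actual weighing records and pH, then swap stocks in groups, starting with trace metals, vitamins and water. Share whichever stock proves responsible.
4. If it follows the laboratory, measure temperature in the liquid and match vessels, fill volume, shaking speed and orbit. If it persists, check the rates by viable counts.
5. If the gap disappears, preculture handling was probably responsible, so keep the common routine.

Pool only once a shared protocol gives agreement within a margin set beforehand, such as 10%, and retain laboratory as a factor. Report the earlier datasets separately.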